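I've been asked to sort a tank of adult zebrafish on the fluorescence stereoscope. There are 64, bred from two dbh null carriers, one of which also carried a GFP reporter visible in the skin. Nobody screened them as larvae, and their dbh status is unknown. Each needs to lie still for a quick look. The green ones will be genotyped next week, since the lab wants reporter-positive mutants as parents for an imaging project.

No cutting is involved, but keeping them still means tricaine, and that is where I could lose the mutants. Our everyday 0.16 mg/ml often kills adult dbh−/− fish. At 0.08 mg/ml they survive. GFP won't tell me who is vulnerable, so I have to handle the whole tank as though it were homozygous, starting with the first fish I net.

Could I try the everyday bath on three and see? No. The chance that none is a homozygote is (3/4)³, about 40 percent, and if one is, I may have killed a future parent.

Here is my order of work.

1. I'll make a fresh, labeled bath. Target times volume over stock gives 0.08 × 150 / 4, so I need 3 ml of buffered 4 mg/ml stock and 147 ml of system water.
2. I'll focus the scope beforehand and put in just one fish. Once it tips over and ignores a soft tail pinch, with its gill covers still pumping regularly, I'll take my look.
3. I'll time the inductions, expecting them to be slow. I won't spike the bath, because nobody has shown an in-between dose to be safe. A fish that stays alert goes back unscored while I ask our vet for another option.
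4. Each fish goes directly to fresh system water, and I'll have a pipette ready to flush its gills. I'll see it swimming properly, then visit before leaving and again tomorrow morning.
5. I'll log individual recovery times and genotype anything that dies. The full tank should hold 64/4 = 16 homozygotes, with a standard deviation of √(3 × 64/16), about 3.5. Deaths falling mostly on them would point to my session.

That log matters, as the half dose is just one lab's working figure for clipping. I can't assume it covers long imaging sessions.

I'll also keep the green heterozygotes to carry the line. Homozygotes sometimes die during mating or shortly after, so their crosses need backups, gentle handling and a follow-up visit.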